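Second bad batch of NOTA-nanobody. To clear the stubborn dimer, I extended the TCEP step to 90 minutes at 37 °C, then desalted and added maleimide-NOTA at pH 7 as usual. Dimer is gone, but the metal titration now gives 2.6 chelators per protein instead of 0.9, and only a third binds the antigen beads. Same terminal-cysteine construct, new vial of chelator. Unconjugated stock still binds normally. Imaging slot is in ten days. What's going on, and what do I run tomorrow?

The harsher TCEP step most likely opened the nanobody's internal disulfide, which is buried but not reliably protected. That gives three thiols, fitting 2.6 chelators and probably explaining the lost binding. Tomorrow, start from good stock:

1. Reduce small aliquots using your original conditions, the harsh ones, and 2 to 5 equivalents of TCEP for 30 minutes at room temperature. If you use a large excess, around 200-fold, also try just 5 minutes at room temperature or 15 on ice, since disulfide stability varies between nanobodies.
2. Desalt immediately into metal-free buffer and run Ellman's. Aim for one thiol per protein. Nearly three confirms over-reduction, provided the TCEP is gone, since it also reacts.
3. Conjugate the best with 5 equivalents of maleimide-NOTA at pH 7 for an hour, removing residual dimer and free chelator by size exclusion.
4. Repeat the titration and beads, with intact mass if available.

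If thiols are right but the titration stays high, suspect chelator carryover, then the new vial. Scale up whichever passes, accepting lower yield, and don't image with the bad batches.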